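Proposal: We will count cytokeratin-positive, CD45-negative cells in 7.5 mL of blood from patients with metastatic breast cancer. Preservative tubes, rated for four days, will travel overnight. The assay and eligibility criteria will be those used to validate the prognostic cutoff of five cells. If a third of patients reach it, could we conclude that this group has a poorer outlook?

Review: Decay in transit is no concern, since delivery falls well within the tubes' rating. I paused longer over letting one marker decide what gets discarded, because any wanted cells that share it go too. Some circulating tumor cells do carry CD45, possibly from leukocyte vesicles, and a complete census would need lineage markers and verification of ambiguous cells.

That loss misleads, however, only when the count is read as a total, or compared with one defined differently. Your cutoff was established in equivalent patients with the same exclusion, and adding CD45-positive cells would make it inapplicable. Keep the CD45-negative definition, apply the five-cell threshold, and report those who reach it as the group with the poorer expected outcome.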